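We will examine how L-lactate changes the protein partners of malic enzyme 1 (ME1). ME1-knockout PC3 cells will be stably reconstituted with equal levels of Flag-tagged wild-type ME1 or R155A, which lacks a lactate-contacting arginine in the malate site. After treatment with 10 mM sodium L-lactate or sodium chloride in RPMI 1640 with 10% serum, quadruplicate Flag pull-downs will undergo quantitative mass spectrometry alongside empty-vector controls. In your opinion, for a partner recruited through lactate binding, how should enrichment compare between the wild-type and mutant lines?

My first concern is that R155 sits in the malate site, so the mutant will probably lose catalytic activity as well as lactate binding. Altered NADPH or pyruvate supply could then change its partners. To mislead me, though, that disturbance would have to abolish a partner's response to lactate specifically. A steady metabolic difference should appear in the sodium chloride samples too and largely cancel within each line. Other NADPH sources and the ample pyruvate from glycolysis should also soften it. I would keep this caveat for individual hits, but it doesn't change the prediction.

I also wonder whether lactate secreted by PC3 cells could partly occupy ME1 in the controls. It could reach a few millimolar in spent medium, which would narrow the contrast, but with fresh medium at treatment, an added 10 mM should remain a substantial increase.

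So I expect a partner recruited through lactate binding to be enriched over empty vector and to rise with lactate in wild-type pull-downs, while showing little or no rise with R155A. After normalising to recovered ME1, I would rank hits by how much the lactate-to-chloride ratio in wild type exceeds that in the mutant. Basal binding may be similar or somewhat lower in the mutant, and an equal rise in both lines would suggest recruitment independent of this site.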